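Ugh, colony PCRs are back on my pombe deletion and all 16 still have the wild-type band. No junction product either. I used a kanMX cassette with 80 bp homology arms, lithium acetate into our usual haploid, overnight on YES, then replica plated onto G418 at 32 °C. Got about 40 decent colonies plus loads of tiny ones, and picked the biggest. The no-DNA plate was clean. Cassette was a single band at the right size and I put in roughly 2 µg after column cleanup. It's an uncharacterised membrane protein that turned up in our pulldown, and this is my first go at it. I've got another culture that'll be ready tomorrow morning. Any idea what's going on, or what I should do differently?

Most likely the cassette integrated elsewhere, which is common with 80 bp arms. The gene could also be essential, but 16 negatives can't tell you that yet.

1. Screen the remaining decent colonies, and restreak some small ones on fresh G418. Most tiny ones are unstable transformants, but picking the biggest could have missed a slow-growing deletion. Check both junctions using primers outside the arms.

2. If those are negative, extend the arms to 300–500 bp by fusion PCR, which usually improves targeting considerably. Check your original oligos against PomBase first.

3. Use tomorrow's culture for a repeat if you have cassette ready, ideally 5–10 µg into mid-log cells. Split the plates between 25 and 32 °C in case the deletion is temperature sensitive, and allow up to a week. Otherwise, wait for the longer arms.

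4. Look up deletion viability on PomBase today, since most uncharacterised genes were covered by the genome-wide collection. If it's listed as inviable, or long arms also fail, delete one copy in an ade6-M210/ade6-M216 diploid, confirm it and dissect tetrads. Two viable, G418-sensitive spores per tetrad indicate that it's essential, while viable resistant spores give you your haploid deletion.

If it is essential, try a thiamine-repressible nmt81 promoter swap to follow up your pulldown.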